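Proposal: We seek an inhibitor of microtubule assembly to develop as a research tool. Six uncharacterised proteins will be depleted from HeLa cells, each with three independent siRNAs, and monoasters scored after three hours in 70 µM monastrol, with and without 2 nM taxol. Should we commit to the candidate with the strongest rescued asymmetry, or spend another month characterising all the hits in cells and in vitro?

Review: Off-target silencing is the obvious concern, but three siRNAs per gene address it. What troubles me is selecting for one direction of activity by an abnormal shape. When nobody knows how a shape arises, opposite disturbances may both produce it. Here the most lopsided asters could come from losing an assembly promoter, and you would develop a tool that does the reverse of what you need.

Take the extra month. Taxol-rescued asymmetry implicates a protein in spindle dynamics, but can follow the loss of a promoter. Laboratories report mixed results, so check each hit. Chill cells on ice for an hour, rewarm, and measure prometaphase spindle volume from time zero. Then test 1 µM purified protein with enough tubulin for controls to assemble. Choose a candidate whose depletion speeds regrowth and whose addition reduces polymer.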